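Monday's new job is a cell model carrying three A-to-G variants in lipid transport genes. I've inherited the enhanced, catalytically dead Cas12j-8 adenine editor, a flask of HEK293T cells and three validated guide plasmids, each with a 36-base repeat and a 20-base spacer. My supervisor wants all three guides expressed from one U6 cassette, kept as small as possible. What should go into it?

Most people would first put tRNAs between the guides, since Cas12j processes its array with RuvC in vitro and ours has that site disabled. But that reasoning underestimates what happens in cells. In HEK293T, this editor can edit three sites from a plain array about as well as with single guides. Even a 3′ HDV ribozyme appears dispensable.

So after U6 I'll place repeat, spacer 1, repeat, spacer 2, repeat, spacer 3 and the terminator. That comes to 3 × (36 + 20) + 7 = 175 bases before cloning ends. Two tRNAs would add about 140.

Support for this is limited and the mechanism is unknown, so I'll transfect the array, each single guide and a three-plasmid mixture with equal editor and total guide DNA. At each target base, I'll divide array editing by control editing. If the array matches the mixture within replicate variation, I'm finished. If both trail the singles, I'll suspect guide dose or competition. If only the array lags, I'll try reordering, a terminal repeat or a 3′ ribozyme, then internal tRNAs, though none is a proven fix.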